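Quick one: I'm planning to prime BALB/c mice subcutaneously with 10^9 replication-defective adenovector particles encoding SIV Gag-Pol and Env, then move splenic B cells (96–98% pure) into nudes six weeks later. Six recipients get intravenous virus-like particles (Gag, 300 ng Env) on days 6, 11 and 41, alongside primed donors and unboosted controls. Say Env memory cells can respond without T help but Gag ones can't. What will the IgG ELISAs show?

Let's follow what we transfer. The primed spleens supply memory B cells against both Env and Gag, and the nudes supply almost no T help. The particles display repeated Env on their surface, where it can cross-link B cell receptors, while Gag is mostly hidden inside. Our donors keep both their memory B cells and their helpers.

Could the adenovector have activated B cells nonspecifically, so that we mistake a new Env response for recall? That activation would have to last six weeks, survive transfer, and let rare naive cells make substantial IgG without help. Innate stimulation from a nonreplicating vector largely fades over days to a couple of weeks, so this is unlikely. Any primary response in nudes should be weak and mostly IgM. Recipients of B cells from donors given an irrelevant vector would confirm that directly.

We should also consider the 2–4% of cells that aren't B cells. Only some are T cells, and few of those are antigen-specific helpers, so they are unlikely to drive the early response. They could expand by day 41, which makes a late Gag rise a reason to check for CD4 cells. Stray plasma cells might add a little antibody, but they would do so in unboosted recipients too.

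So we expect anti-Env IgG to rise clearly in boosted recipients within roughly one to two weeks of the day 6 and 11 injections, and to be maintained or rise again after day 41. Their anti-Gag IgG should stay at or near background. Unboosted recipients should remain low for both. Primed donors should already have IgG against both, and boosting should raise both, probably above recipient titers. That donor Gag response shows that the particles and ELISA work, so we can read the split in the nudes as a difference in dependence on T help.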